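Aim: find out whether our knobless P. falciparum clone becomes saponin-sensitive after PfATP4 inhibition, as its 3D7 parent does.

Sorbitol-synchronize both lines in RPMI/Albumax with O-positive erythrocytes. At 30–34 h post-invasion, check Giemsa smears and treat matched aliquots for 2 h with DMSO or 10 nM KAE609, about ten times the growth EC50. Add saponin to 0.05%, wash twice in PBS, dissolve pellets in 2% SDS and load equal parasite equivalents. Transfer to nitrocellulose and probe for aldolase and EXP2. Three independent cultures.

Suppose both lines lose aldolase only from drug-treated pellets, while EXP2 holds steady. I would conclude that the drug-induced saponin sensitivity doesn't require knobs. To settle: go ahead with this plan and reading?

Since these methods are normally used on knobby parasites, I want to check whether any step depends on knobs. Gelatin flotation would, but this plan synchronizes with sorbitol, which relies on the new permeability pathways of mature infected cells. Knobless parasites retain those, and the smears at 30–34 hours should catch a meaningful stage mismatch.

Saponin depends on membrane cholesterol. It ordinarily opens the erythrocyte and vacuolar membranes while sparing the cholesterol-poor parasite plasma membrane, so cytosolic aldolase stays in the pellet. PfATP4 inhibition raises parasite sodium and makes that membrane vulnerable. If the knobless clone were simply more fragile, or the saponin too harsh, its DMSO pellets would lose aldolase too, and they don't.

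Could the drug-treated parasites just be lost during washing? That should lower membrane-associated EXP2 as well. EXP2 sits at the vacuolar membrane independently of knobs, so its steady signal supports comparable recovery in both lines. I also wonder about drug-induced rupture or aldolase degradation before saponin is added. However, two hours at this dose is a short exposure for wholesale loss of an abundant, stable enzyme, and the clone reproduces the pattern of a parent already known to become saponin-sensitive. A different mechanism giving the same pattern only in the clone seems unlikely.

Finally, a single dose at ten times the EC50 could hide a difference in threshold or speed, but the claim is only that knobs aren't required. Other genetic differences in the clone would complicate a lost response much more than a retained one.

I would go ahead with the plan and reading as they stand. Given that result, I'd be quite confident that KAE609-induced saponin sensitivity does not require knobs under these conditions.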